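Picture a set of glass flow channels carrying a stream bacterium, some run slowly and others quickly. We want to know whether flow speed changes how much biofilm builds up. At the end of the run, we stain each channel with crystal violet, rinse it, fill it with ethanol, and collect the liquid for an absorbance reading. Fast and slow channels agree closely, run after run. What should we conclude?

So far, we know only that they release similar amounts of dye into ethanol. Flow can alter a film's structure, and one film may keep more stain than another. Repeating the run repeats that bias. To find out, refill every channel, even the clear ones, with an equal volume of 10% (v/v) acetic acid. Wait an hour, collect it, and read at 570 nm against the acid. Report both fractions, convert them to masses using standards in each solvent, and compare the sums. The difference you were seeking may have stayed on the wall.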